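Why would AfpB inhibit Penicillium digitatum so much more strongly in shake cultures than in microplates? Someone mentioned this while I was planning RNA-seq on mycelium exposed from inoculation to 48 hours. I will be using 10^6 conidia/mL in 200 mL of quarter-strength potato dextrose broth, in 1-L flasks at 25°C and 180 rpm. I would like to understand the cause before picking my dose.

The cause is unsettled. Volume and aeration might boost potency, or plate plastic might soak up protein. The effect itself is clear in at least one strain: MIC/16 prevents measurable flask growth, so ordinary sub-MIC dosing leaves nothing to sequence.

You can choose a dose without knowing why. At 0.03 µg/mL, about MIC/130, expect 95% less biomass and roughly 50 mg per flask. That is enough for RNA-seq, although expression will reflect stunting together with direct effects. Weigh one trial harvest of your strain at that dose, and use its yield to set your flask numbers.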